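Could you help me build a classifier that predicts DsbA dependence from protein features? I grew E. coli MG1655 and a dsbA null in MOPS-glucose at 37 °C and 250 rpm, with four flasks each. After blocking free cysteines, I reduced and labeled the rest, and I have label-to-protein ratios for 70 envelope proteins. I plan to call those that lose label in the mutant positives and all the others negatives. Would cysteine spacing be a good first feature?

A classifier trained now would probably learn from real substrates filed as negatives. In shaken cultures, some acquire disulfides without DsbA, however well you match the flasks. For a stable protein, the reduced fraction is roughly oxidation half-time / (oxidation half-time + doubling time). If background oxidation takes about five minutes and doubling takes an hour, under a tenth stays reduced.

Fix the training classes before choosing features. Inoculate both strains thinly into 15 mL screw-cap tubes, filled to the brim and sealed, and repeat your flasks alongside. Track growth in spares. At OD600 0.4, or before growth plateaus, open each tube and immediately add 1.8 mL to 200 µL of ice-cold 100% (w/v) TCA.

Label as before, normalize to unaffected cytoplasmic proteins, and calculate wild type over mutant separately for each condition. Reproducible ratios of 1.5 or more mark candidate positives. Accept negatives only if they are unchanged in both conditions.

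Support for this effect comes from one strain background, so verify that mutant OmpA loses much more label in your tubes. Your model will then predict dependence under oxygen limitation.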